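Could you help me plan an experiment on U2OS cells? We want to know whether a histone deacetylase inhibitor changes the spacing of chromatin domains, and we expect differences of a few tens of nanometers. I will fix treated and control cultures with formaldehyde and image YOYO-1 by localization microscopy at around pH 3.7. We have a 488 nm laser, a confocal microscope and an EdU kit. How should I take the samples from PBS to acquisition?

Most people would first pipette off the PBS and add acidified water. Within ten minutes, that can remove some 40% of the nuclear volume and draw neighboring foci about 50 nm closer, a shift as large as your expected effect. Fixation and low salt do not stop it, and your two groups need not contract equally. Lowering the pH over hours is much gentler and also improves the localization data.

Start with a 12-minute EdU pulse in both cultures. Fix, permeabilize, digest with RNase and couple the EdU to a far-red dye. Incubate in about 12 nM YOYO-1 for 45–60 minutes so that the nuclear interior is stained, then wash. While the cells are still in PBS, take confocal z-stacks of nuclei you can find again.

The next step matters most. Just before use, add glucose oxidase to 0.5 mg/ml, catalase to 40 µg/ml and glucose to 10% in PBS, and seal the cells in it. The mixture consumes oxygen while gradually forming gluconic acid. Yesterday's batch may already be acidic enough to cause the same shock as HCl. Do not substitute pyranose oxidase, which will not lower the pH.

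Follow a companion dish, expecting a pH below 4 after about three hours and near 3.7 after five. Once the signal has dimmed to about a fifth and individual flashes show at 1–2 kW/cm² with your 488 nm line, acquire.

Finally, restack the same nuclei. For each group, compare volume, number of EdU foci and nearest-neighbor centroid distances with the starting values. Detecting around 10% fewer foci is usual and nudges distances upward without any swelling. Do not skip this check, because the shrinkage estimate has a narrow basis in one cell line. Even a good result cannot guarantee the finest structure, and you should apply no 40% correction to these slowly acidified samples.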